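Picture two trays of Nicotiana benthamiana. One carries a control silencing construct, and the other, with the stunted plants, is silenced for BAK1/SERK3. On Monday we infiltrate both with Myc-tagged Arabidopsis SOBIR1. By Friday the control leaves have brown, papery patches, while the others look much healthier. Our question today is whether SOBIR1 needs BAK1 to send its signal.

Before answering, predict the SOBIR1 blot. Kinase-dead SOBIR1 piles up, so many of you will expect a thick band in the healthier leaves. Expect a thin one, perhaps too thin to measure phosphorylation. Removing a partner differs from stopping catalysis, and we now cannot tell an idle receptor from a scarce one.

Why is it scarce? We aren't sure. BAK1 may stabilise it, or stunted plants may express transgenes badly. Checking SOBIR1 transcripts and an unrelated membrane protein helps distinguish these.

So bring in a third, unsilenced tray. Give it SOBIR1 and P19, plus a neutral control, normal BAK1, or untagged D416N or C408Y BAK1. Those dominant-negative variants compete with the plant's own protein. Pull down SOBIR1 at around 40 hours and verify comparable amounts, repeating with adjusted inocula if needed.

Stain with Pro-Q Diamond, then Sypro Ruby, and divide the first intensity by the second. That is phosphorylation per unit of receptor. When the variants give less of it, and less browning, than normal BAK1, you have evidence about signalling.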